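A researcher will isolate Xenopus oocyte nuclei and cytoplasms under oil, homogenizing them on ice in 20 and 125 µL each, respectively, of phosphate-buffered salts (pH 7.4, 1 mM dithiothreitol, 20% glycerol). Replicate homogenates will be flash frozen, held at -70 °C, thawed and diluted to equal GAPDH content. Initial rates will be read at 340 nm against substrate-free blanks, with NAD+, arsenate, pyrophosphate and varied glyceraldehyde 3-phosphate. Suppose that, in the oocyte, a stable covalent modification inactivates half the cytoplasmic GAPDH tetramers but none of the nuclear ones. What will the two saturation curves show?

Let's start with what we load. Equal GAPDH content, measured as protein, gives us the same number of tetramers in each assay. All the nuclear ones work, while half the cytoplasmic ones are dead and the rest are normal. Vmax scales with the number of working enzymes, whereas Km reflects how each responds to substrate. The dead enzyme is far too dilute to soak up appreciable substrate.

Could freezing create a difference of its own? The homogenates differ in protein concentration and composition, so they might survive unequally. But to mimic or erase our effect, one would have to lose about half its activity relative to the other. Both are flash frozen in the same buffer, with 20% glycerol protecting the protein and dithiothreitol protecting its catalytic cysteine, so we expect small, broadly similar losses.

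Could dithiothreitol instead revive the modified enzyme? It could if the modification were a disulfide or similar reversible oxidation, but we are supposing a stable modification, which gives us no reason to expect it to come off. Dilution will not remove a covalent group either.

So we draw two saturation curves of the same shape, with the cytoplasmic rate about half the nuclear rate at every glyceraldehyde 3-phosphate concentration. The cytoplasmic Vmax is halved, the apparent Km is unchanged, and scaling each curve to its own maximum superimposes them. On a double-reciprocal plot, the lines meet on the horizontal axis, with the cytoplasmic line twice as steep.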